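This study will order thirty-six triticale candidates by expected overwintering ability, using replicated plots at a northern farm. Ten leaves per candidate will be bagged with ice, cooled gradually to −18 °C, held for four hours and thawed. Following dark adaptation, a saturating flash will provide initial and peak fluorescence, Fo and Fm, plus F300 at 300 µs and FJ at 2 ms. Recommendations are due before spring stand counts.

These signals come from freeze-stressed photosynthetic membranes, which mirror plant hardiness better after prolonged outdoor frost than just after hardening. Sampling will therefore target intact foliage late in winter, before growth resumes.

Candidates will be ranked, highest first, on trapping (TR = Fo − Fo²/Fm), electron transport (Fo × [1 − FJ/Fm]) and reaction-center density (0.25 × TR × [FJ − Fo]/[F300 − Fo]). All three must fall as dissipation (Fo − TR) rises across candidate means, or we will suspect incomplete acclimation and resample later. That safeguard remains tentative, so finalists will undergo whole-plant freezing and regrowth.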